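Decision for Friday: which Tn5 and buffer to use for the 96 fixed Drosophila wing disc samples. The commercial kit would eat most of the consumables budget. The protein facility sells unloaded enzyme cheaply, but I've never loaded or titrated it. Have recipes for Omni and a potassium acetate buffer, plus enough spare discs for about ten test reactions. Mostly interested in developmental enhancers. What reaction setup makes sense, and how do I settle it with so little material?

Use the facility Tn5 in Omni buffer, provided it passes a small pilot. Loading is easy, and one batch can cover all 96.

Anneal each of the two standard adapters to the phosphorylated mosaic end oligo by cooling slowly from 95°C. Mix them equally, add to Tn5 at a slight molar excess over monomer, and leave for an hour at room temperature. Store in 50% glycerol at minus 20. Test a twofold dilution series on 50 ng of genomic DNA first, which costs no discs, and find the dose giving mostly 200 to 800 bp fragments.

Then pool nuclei from the spare discs and split them ten ways, matching your real input. Run both buffers at half, twice and eight times that dose, using two more reactions to duplicate the middle doses and two for borrowed commercial enzyme. Tagment in 25 µl for 30 minutes at 37°C. Going to 55°C can sharpen promoter signal in fixed human nuclei, but tends to cost mitochondrial reads and a little enhancer coverage, so I wouldn't spend discs on it. Assuming formaldehyde fixation, reverse overnight at 65°C with SDS and proteinase K, then purify and amplify.

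Choose on TSS enrichment, library complexity and especially signal at known wing enhancers, such as those of vestigial, from a few million read pairs each. Switch to acetate only if it clearly wins, and keep one buffer and temperature for all 96, since both shift the profile. If sequencing won't make Friday, compare enhancers with closed regions by qPCR. If only the commercial enzyme works, buy it standalone and use 10 µl reactions.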